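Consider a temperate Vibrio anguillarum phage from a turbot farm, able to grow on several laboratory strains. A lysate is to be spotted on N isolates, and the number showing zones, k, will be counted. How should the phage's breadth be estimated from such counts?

Zones come from a stock, and each stock comes from a phage and a host, h. The measured fraction is therefore R(h) = k(h)/N. Changing h can move R severalfold while the genome stays identical. Does the host leave a non-genetic mark on the particles? My best guess is that it does.

Since R(A) does not determine R(B), replicating spots from host A cannot recover the missing value. Both fractions measure inhibition, while infection requires plaques on dilution. Grow the phage on hosts A and B, spot at equal titre, and report both fractions.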